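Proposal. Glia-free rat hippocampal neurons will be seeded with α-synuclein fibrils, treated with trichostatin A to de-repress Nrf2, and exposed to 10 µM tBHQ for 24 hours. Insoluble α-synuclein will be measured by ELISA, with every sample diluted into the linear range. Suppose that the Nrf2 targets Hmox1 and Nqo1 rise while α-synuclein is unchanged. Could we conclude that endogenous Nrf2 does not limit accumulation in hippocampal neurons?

Review. An unchanged signal ordinarily raises fears of a saturated assay, but the dilution scheme answers those.

The weaker link is that one reactive compound stands in for the pathway. Target induction shows that a compound did what was intended, and says nothing about what else it did. If it also harms cells in a way that worsens the endpoint, an ineffective pathway and an effective but opposed one give the same result.

Mouse cortical neurons give reason to take this seriously. After de-repression, tBHQ can induce their Nrf2 targets without lowering α-synuclein, whereas nanomolar CDDO-TFEA does lower it. One plausible, unproven account is that oxidative stress from tBHQ promotes enough aggregation to cancel the gain. Rat hippocampal neurons may behave differently, but until that is checked, the proposed conclusion could mistake a shortcoming of the drug for a property of the hippocampus.

I ask the applicants to compare activators for neuronal stress at matched Nrf2 activation. Eight hours with tBHQ (1, 10, 50 µM) or CDDO-TFEA (5, 50, 250 nM) would allow doses to be aligned by Srxn1 induction in rat astrocytes and ranked by the stress gene Jun in the neurons. Survival should follow at 24–48 hours. If tBHQ raises Jun, they should withhold judgement on Nrf2 and repeat with an effective treatment that neither stresses nor kills, for which 250 nM CDDO-TFEA is the leading candidate.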